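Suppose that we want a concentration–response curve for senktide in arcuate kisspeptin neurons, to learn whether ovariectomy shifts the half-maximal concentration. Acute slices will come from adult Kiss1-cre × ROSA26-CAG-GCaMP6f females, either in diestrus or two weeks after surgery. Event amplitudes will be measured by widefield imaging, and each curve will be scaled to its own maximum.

The fit requires unclipped peaks. Despite the constitutive promoter, resting fluorescence is severalfold higher after ovariectomy, so illumination chosen for diestrous tissue may saturate the camera and create a false plateau.

Pilot two or three mice per group with the highest senktide concentration. Keep one setting only if ovariectomized peaks stay unclipped and diestrous signals stay well above noise. Otherwise, fix exposure and gain, and adjust each slice's illumination to match baselines, with the 90th percentile below 20,000 of 65,535 counts. Record the power, and fit amplitudes expressed as (F − F0)/F0, where F0 is resting fluorescence.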